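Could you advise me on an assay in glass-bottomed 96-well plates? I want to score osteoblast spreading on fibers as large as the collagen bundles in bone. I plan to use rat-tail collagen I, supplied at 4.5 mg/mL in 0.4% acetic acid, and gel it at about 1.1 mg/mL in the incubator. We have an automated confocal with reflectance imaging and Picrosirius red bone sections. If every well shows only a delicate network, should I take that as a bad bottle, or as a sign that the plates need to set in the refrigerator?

Try crowding the collagen with 8 kDa polyethylene glycol (PEG) in one cell-free plate before replacing the bottle. A delicate network is the normal product of your recipe. With 8 kDa PEG, the same collagen can form long, thick bundles on the scale of those in bone. Refrigeration may not give equivalent structures, but the evidence is limited, so image a separate cold plate if you want to check.

1. Make about 400 mg/mL PEG in PBS. Assuming a hydrodynamic radius of 2.5 nm, that is 200% fractional volume occupancy, which becomes 100% in the well. Do not substitute a larger PEG, because it gives smaller fibers at equal occupancy.

2. Lay out triplicate wells for 0%, 50% and 100% final occupancy, using PBS, half-strength stock and full stock. Include your present recipe and a somewhat higher dose, since the radius is only an estimate.

3. Halve the collagen concentration to 2.25 mg/mL with 2× MEM and titrate to pH 7.5 with NaOH. Mix it thoroughly, 1:1, with each solution and dispense promptly.

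4. Give the plate 1 hour at 37 °C, followed by two PBS washes.

5. Image several fields per well with fixed settings. Extract lengths and widths with the same ridge detection that you apply to the bone sections.

6. Measure stiffness in companion gels and check osteoblast viability on the best candidate. Bundled gels can be roughly five times stiffer, so a change in spreading cannot be assigned to fiber size alone.

For the assay itself, 400 Da PEG at matched osmotic pressure is a workable low-crowding control. Seed after washing, because matching would not protect embedded cells from osmotic stress.

If you see clumps or an even finer network, revise the dose or change methods. If you see evenly distributed bundles closer to bone, and stiffness and viability are acceptable, use that condition for the assay.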